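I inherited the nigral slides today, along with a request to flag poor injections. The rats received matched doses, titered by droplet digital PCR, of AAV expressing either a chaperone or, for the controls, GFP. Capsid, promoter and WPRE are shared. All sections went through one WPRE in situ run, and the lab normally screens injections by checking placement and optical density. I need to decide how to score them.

Would density shortchange these controls? It would if their vector lacked an open reading frame, because such RNA tends to give weak puncta even after good delivery, while coding RNA fills cells. But these controls make GFP, so both groups carry translated transcripts and that concern does not apply.

I'll run the normal screen. I'll confirm placement, measure background-subtracted density in the same nigral region at matched levels, and flag unusually faint animals in either group. A pale control deserves the same investigation as a pale chaperone animal.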